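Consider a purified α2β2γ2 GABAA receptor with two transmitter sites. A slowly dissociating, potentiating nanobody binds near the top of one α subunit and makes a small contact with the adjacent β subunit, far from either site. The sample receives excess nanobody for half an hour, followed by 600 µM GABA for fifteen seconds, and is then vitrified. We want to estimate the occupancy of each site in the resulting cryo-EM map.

The usual estimate, θ = L/(L + Kd), approaches one when agonist concentration L greatly exceeds the dissociation constant. It assumes that equilibrium is reached before freezing.

However, a potentiator added first can apparently tilt the subunit it touches and close that subunit's empty pocket remotely. Let f be the fraction so closed when GABA arrives, and k their reopening rate. Suppose accessible pockets fill quickly. After time t, a fraction f exp(−kt) has never opened, giving:

Occupancy at the uncontacted β ≈ θ.

Occupancy at the contacted β ≈ θ[1 − f exp(−kt)].

With f near one and kt small, the contacted site is closed but empty, and the total falls from two ligands to about one despite saturation. Adding GABA first, or waiting until kt is large, removes the deficit.

Evidence for this mechanism is scant and the rates are unmeasured, so check the prediction. Prepare both orders, refine without symmetry, and compare equally resolved pockets at a contour set on the uncontacted site's GABA. A closed pocket lacking density only with nanobody first supports the model.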